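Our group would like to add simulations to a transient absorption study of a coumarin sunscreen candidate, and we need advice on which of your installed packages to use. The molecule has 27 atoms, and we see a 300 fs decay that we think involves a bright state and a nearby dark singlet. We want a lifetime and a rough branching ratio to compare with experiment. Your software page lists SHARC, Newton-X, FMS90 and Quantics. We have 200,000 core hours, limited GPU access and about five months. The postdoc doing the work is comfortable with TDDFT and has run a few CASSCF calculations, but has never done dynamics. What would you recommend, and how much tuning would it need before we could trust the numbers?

I'd use surface hopping in SHARC with TDDFT, which builds on your postdoc's experience and needs no GPUs. It should take modest tuning, mostly of the electronic structure.

Spend the first month checking the bright and dark state energies against ADC(2) or CC2, at the ground-state geometry and both excited-state minima. A shift of 0.2 eV can change the branching substantially. Start with CAM-B3LYP or ωB97X-D, def2-SVP and the Tamm-Dancoff approximation.

Then run ten pilot trajectories from a Wigner distribution within your pump window, using three or four excited singlets, 0.5 fs steps, local diabatization and a decoherence correction. At one core hour per step (time this first), 80 trajectories of 750 fs cost 120,000 hours. Expect the lifetime within about a factor of two, and sampling uncertainty of about ten percentage points on the branching. Classify states by character, since their order can swap, and include solvent if it moves the gap.

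TDDFT is unreliable at ground-state intersections, so stop trajectories when that gap falls below about 0.15 eV. If ring opening matters, you'll need multireference calculations.

If the molecule stays rigid, a linear vibronic coupling model in SHARC is a much cheaper fallback, and Quantics can add quantum dynamics on that model. Newton-X is equally good if you have local help. FMS90 would be harder to learn and afford here.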